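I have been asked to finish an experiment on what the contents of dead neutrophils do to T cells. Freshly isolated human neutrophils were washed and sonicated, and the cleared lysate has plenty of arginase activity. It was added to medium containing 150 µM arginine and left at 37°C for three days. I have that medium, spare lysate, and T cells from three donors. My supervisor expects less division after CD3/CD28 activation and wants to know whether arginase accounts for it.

Is there any reason to doubt the direction? There would be if this were medium taken from intact neutrophils within the first 24 hours. Those cells release a small T cell stimulant within minutes, while their arginase needs about 48 to 72 hours of conditioning to win out. An early supernatant can therefore increase proliferation even when its enzyme assay looks impressive.

My material is a sonicate, though, and sonicated neutrophils are not expected to give that enhancement. The enzyme has also had three days to work on the medium. Suppression is the sensible prediction, and I can run the ordinary inhibition and rescue experiment without a series of harvest times.

1. I will measure arginine in the treated medium, since an enzyme assay only tells me capacity under optimized conditions.
2. With the spare lysate, I will prepare matched batches with and without 1 mM nor-NOHA, incubating both for three days. The inhibitor must go in at the start because it cannot restore arginine already destroyed.
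3. I will supplement part of the uninhibited batch with 1 mM arginine just before adding T cells. My controls will be untreated medium incubated alongside, medium with inhibitor alone, and arginine-free medium.
4. I will activate each donor's T cells in every medium for 48 hours, then pulse with labeled thymidine for 16 hours. Parallel unlabeled wells will give me final arginine concentrations, bearing in mind that dividing cells consume some too.
5. I will divide each count by the same donor's count for activated cells in untreated medium.

A ratio well below one that recovers with both inhibitor and added arginine will support arginase as the cause. If neither restores division although arginine remains plentiful, I will check viability and look for another harmful component of the lysate.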